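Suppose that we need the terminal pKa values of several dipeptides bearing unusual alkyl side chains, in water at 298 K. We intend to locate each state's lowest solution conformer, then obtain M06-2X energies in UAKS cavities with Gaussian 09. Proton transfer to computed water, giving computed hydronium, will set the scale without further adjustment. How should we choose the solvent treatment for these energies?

Begin by asking what fails to cancel. The two sides of each equilibrium carry different charges, and so lose different amounts of electron density through the surface that separates solute from continuum. Whatever error the model makes over that lost density can persist in the reaction energy.

Dipeptides have the same charged ends as free amino acids, for which IEF-PCM with UAKS can be about two pKa units too high. Leakage is a probable contributor. We should suspect a similar overestimate here, which would exaggerate protonation of the amino terminus near neutral pH. The charges are farther apart in a peptide, however, and evidence from one compound family cannot settle the choice for another.

The leading candidate is D-PCM with explicit escaped-charge compensation. In amino acids it lowers root-mean-square error by some 0.5–1 unit, an improvement that uncompensated D-PCM does not deliver. Set up `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`, keeping the basis at this size. Apply both this and IEF-PCM to known analogues, such as glycylglycine and alanylalanine, recomputing water and hydronium under each. Inspect signed errors separately for the two termini, to distinguish offset from scatter. Adopt compensated D-PCM for the new peptides if it comes closer on the known ones.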